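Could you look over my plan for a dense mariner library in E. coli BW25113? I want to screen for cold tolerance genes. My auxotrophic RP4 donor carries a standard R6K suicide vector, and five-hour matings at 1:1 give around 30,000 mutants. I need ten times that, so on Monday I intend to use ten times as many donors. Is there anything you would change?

I would change the vector first. It lacks entry exclusion, so extra donors can mate with recipients repeatedly, killing them and shrinking your library.

Put RP4 trbK inside the transposon, with a promoter and ribosome-binding site active in BW25113. Recipients will then express it and limit further mating.

Compare both vectors at 1:1 and 10:1 in triplicate, keeping recipient input and time fixed. Counterselect donors, and divide viable recipients by a donor-free control to measure survival. Scale up whichever condition gives the most mutants per mating, because the edited percentage conceals killing.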